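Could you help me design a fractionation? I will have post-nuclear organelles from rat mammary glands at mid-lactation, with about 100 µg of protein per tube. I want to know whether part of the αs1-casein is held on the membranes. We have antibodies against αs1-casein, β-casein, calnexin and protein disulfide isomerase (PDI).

Most people would reach for carbonate at pH 11.2, perhaps adding saponin. In your organelles, that leaves a little luminal β-casein, which can follow membranes up a gradient. Retained αs1-casein would therefore be ambiguous.

The change that matters most is the buffer. Working at 4°C with protease inhibitors, give each sample 30 minutes in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Expect little or no β-casein to remain.

Spin at 110,000 g for an hour, keep the supernatant and wash the pellet in 10 mM HEPES pH 7.4. Prepare sucrose in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Load the membranes in 2 ml of 60% beneath 2 ml of 40% and 0.5 ml of 10%, and run at 35,000 g for 15 hours.

Blot everything alongside an unpermeabilised sample. If β-casein and PDI are released, and αs1-casein is enriched with calnexin in the top three 1 ml fractions over those below, report that pool as probably membrane-bound.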